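Put a barrier between a thing and the means of detecting it, and it can seem to vanish. Cell biologists test whether lipid travels between cells without contact by separating them with a finely perforated membrane. This can miss transfer that the donors' unfiltered medium reveals, possibly because the pores stop bulky carriers.

Immunologists face a natural barrier. As human T cells age in culture, much of their TIM-3 receptor lies indoors, beyond antibodies added from outside. Staining can fade even as the protein accumulates. Both assays confound quantity with access.

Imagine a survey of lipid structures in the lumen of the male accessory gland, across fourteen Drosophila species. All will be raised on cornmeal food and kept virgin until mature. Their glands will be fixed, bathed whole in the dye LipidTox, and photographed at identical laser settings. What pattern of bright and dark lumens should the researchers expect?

Here the membrane is the gland wall, and the traveller is the dye. Bright lumens will mark species that both make the structures and admit the stain. Dark ones may mix true absences with impermeable walls, making the trait look rarer than it is.

However repeatable, those dark results belong under "unknown". Resolve them by puncturing more glands and staining again, avoiding the detergents used on T cells, which can strip lipid. Make sure the contents remain, and repeat with LysoTracker Deep Red at 1:100 for an hour. A species counts as lacking the structures only when both dyes fail on exposed secretion and label-free microscopy finds nothing resembling them.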